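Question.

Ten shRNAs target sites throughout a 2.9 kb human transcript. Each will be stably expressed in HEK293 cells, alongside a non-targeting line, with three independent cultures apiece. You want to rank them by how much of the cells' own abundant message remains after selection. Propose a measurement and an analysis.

Model answer. The candidates occupy different positions on a long target, and an incidental difference can distort a comparison if it feeds into the score. Merged land cover scores, for example, reflect disagreement among maps as well as vegetation, creating false habitat avoidance.

In GFP reporters, long inserts can understate knockdown and sites far from the GFP junction tend to look weaker, hence the use of 400–650 bp fragments. That artefact requires an artificial reporter. Here the quantity wanted is the endogenous message, so there is no insert or junction.

Use ordinary RT-qPCR, with one validated assay for every line. Normalise to stable reference genes, express each result relative to the non-targeting line, and rank all ten together by mean remaining message, reporting the variation between cultures.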